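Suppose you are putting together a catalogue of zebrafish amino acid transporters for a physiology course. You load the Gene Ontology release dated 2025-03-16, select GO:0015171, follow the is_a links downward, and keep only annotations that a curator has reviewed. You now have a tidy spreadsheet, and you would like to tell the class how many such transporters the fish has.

Before you count, remember that a curator can label a protein correctly while the ontology gives that label the wrong parent. Your release puts glutamate-gated ion channels, GO:0004970, beneath amino acid transporters. What actually goes through those channels? Inorganic ions do, and glutamate just opens the gate. No evidence filter will notice. So read the definition of every term supplying proteins, and ask whether an amino acid crosses the membrane. Cut out each misplaced term with everything below it. Then count the proteins directly annotated to the terms you have left.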